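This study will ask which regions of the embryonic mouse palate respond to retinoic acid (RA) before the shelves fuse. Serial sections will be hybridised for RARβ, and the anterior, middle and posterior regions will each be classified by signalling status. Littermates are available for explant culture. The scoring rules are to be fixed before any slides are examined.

We will validate the readout by blocking signalling in the palate itself. Paired shelves will receive vehicle or RAR and RXR antagonists, followed by parallel staining for a second target, Crabp2. This precaution comes from the late chick tailbud, where RARβ stains poorly despite active signalling, while Crabp2 is distinct and drops under blockade in most specimens. Whether mouse palate shares this behaviour is not established. Regions with weak RARβ alone will be entered as unresolved, and those whose Crabp2 falls with antagonists will be classified as responding.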